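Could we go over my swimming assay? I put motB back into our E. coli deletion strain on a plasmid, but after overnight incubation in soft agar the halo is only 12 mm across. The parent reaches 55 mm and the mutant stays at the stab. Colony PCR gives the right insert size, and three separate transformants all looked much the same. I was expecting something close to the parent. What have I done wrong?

Probably nothing. My best bet is that the deletion also reduces expression of cheA and cheW, just downstream. Watch exponentially growing cells under phase contrast to separate the likely causes:

1. Vigorous swimming with few tumbles suggests that polar effect. Supply motB, cheA and cheW together, or remove any resistance cassette. Failing that, remake the deletion in frame, preserving the end of motB.
2. Sluggish swimming suggests the wrong MotB level or a mutation. Sequence the insert, check its ribosome binding site and titrate any inducer. Low-copy motAB is the fallback.
3. A few good swimmers among motionless cells suggests plasmid loss or uneven induction, so check your antibiotic and inducer.

Next time, use fresh 0.3% tryptone agar at 30 °C and compare against the parent carrying empty vector, since selection can shrink halos.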